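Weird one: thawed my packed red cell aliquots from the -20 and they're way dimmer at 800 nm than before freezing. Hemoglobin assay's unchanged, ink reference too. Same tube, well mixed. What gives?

Freezing at -20 has almost certainly lysed the cells. The assay counts total hemoglobin, so it won't change, but near-infrared amplitude in concentrated blood can fall as cells lyse, even with all the hemoglobin still there. The cause isn't settled, but lysis removes most of the scattering, which can lower the light absorbed near the surface and your signal with it.

1. First bring an aliquot fully to the original measurement temperature, because cold samples give much weaker photoacoustic signals. Any recovery was due to temperature.
2. Dilute a little in saline and spin at 1,500 g for five minutes. A red supernatant with little red pellet confirms lysis.

Lysis is irreversible, so get fresh cells and keep them at 4 °C, for a few weeks in a preservative such as SAGM. If you must freeze intact cells, use a glycerol protocol at -80 °C. The thawed aliquots can still serve as lysate, with their own calibration.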